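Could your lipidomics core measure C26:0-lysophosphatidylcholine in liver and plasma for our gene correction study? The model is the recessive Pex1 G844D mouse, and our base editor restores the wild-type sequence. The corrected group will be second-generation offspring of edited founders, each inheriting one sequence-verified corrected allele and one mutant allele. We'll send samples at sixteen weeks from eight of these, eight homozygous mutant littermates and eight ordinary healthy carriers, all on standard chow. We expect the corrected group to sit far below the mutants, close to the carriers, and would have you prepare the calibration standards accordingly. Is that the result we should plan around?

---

The expectation rests on a corrected allele over a mutant one behaving like an ordinary carrier. In directly edited animals I would worry about mosaicism, incomplete liver editing and lipid accumulated before treatment. These mice, however, inherit the correction, so every cell has had it since conception. The allele is sequence verified as wild type, which also removes the concern about nearby bystander changes.

Could the remaining G844D protein interfere? PEX1 assembles with PEX6 into a hexamer, so that is conceivable, but the healthy carriers have the same mutant allele and would share any such effect. Off-target edits could persist for two generations, though unlinked ones would segregate among corrected and mutant littermates alike, and one that happens to disrupt very long chain fatty acid oxidation is improbable.

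Next I consider whether the mutants will still stand apart at sixteen weeks. G844D retains some function, and survivors to that age may be the milder animals, so the size of the elevation could differ from that in pups. Still, C26:0-lysophosphatidylcholine is a sensitive marker of impaired peroxisomal oxidation, and I expect it to remain raised in both liver and plasma. Shared chow and matched ages leave little room for a dietary or developmental difference, and eight per group should resolve a large separation, even though it cannot prove exact equivalence with carriers.

I find no convincing reason to expect anything unusual. Yes, plan with good confidence on the corrected group lying close to the carriers and well below the mutants, with the usual calibration series spanning normal through mutant concentrations in each matrix.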